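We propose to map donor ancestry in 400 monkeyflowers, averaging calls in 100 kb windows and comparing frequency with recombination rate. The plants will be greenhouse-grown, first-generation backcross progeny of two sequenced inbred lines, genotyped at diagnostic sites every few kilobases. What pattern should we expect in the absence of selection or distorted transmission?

**Review.** This resembles comparisons in which a score rewards something unintended, as when a brain-image filter seems more accurate merely because it smooths less. In Neanderthal maps, longer tracts in low-recombination regions are easier to find, probably explaining why some callers and thresholds give negative fine-scale correlations. Those maps agree well only over several megabases.

That bias needs tracts short enough to escape detection. After one round of recombination, your blocks will typically cover large parts of chromosomes and hundreds of diagnostic sites, whatever the local rate. Proceed with one caller and the proposed windows. Expect donor allele frequency near 25%, with broad sampling fluctuations and no systematic relationship to recombination.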